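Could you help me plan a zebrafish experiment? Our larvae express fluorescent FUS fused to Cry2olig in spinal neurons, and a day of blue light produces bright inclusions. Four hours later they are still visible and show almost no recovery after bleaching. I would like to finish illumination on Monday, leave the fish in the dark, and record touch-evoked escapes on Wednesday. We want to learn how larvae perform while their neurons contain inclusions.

Measure how long the inclusions last before committing to Wednesday. Bleaching tests exchange over minutes and can miss disappearance over hours. In worm neurons, TDP-43::Cry2olig inclusions can be immobile six hours into darkness, dissolve at roughly twelve, and eventually leave predominantly nuclear signal. Results elsewhere are mixed, and FUS in fish could behave differently, so you need your own curve.

1. Image separate groups at 0, 1, 6, 12, 16, 24 and 48 hours. Reusing larvae risks reactivating Cry2olig with the microscope.
2. Count inclusions in a fixed neuronal region, also sampling age-matched unlit siblings and Cry2olig-only fish.
3. Divide the lit-minus-unlit mean count at each time by its value at lights-off. If it falls, check that neurons remain intact and regain their uninduced pattern.
4. Test escapes while that ratio is close to one, including both control groups and imaging siblings alongside.

For now, test straight after illumination, within the four hours you have verified. A deficit on Wednesday could reflect lingering damage in fish whose inclusions have already cleared.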